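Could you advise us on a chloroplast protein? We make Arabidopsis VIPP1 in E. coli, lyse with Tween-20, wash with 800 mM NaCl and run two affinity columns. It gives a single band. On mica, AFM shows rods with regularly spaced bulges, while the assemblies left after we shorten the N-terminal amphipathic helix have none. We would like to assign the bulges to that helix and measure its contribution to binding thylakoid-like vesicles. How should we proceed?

Test both preparations for bacterial lipid first. An amphipathic helix may keep lipid throughout purification, since salt leaves hydrophobic binding intact, and a single band says nothing about it. That lipid would follow the rod's repeat and vanish with the helix, just as a protein feature would. Evidence for such lookalike clusters is indirect, so validate these steps for VIPP1.

1. Scan both constructs repeatedly without vesicles. Watch for bulges that merge or spread into patches about 4–5 nm thick. Compare their volumes with about 1.2 nm³ per kDa of the helices proposed to form them, allowing for tip broadening.

2. Extract each batch and a buffer blank with chloroform and methanol. Look for phosphatidylethanolamine, phosphatidylglycerol and cardiolipin by thin-layer chromatography or mass spectrometry. Check for Tween too, because it could also cluster. This step matters most.

3. Assay phosphorus in the washed organic phase, which excludes nucleotide phosphate. Establish recovery with a lipid spike and the detection limit with standards. Calculate r = moles of phospholipid / moles of complex, remembering that cardiolipin contains two phosphorus atoms. Since your assemblies vary in size, express r per subunit for both constructs.

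4. If lipid is present, wash the resin-bound protein with CHAPS before any tag cleavage. Dialyze the detergent away, remeasure r and check that the protein still assembles.

5. Image again. If intact rods lose their bulges and regain them when you add lipid, you have strong support for a lipid assignment.

6. Compare vesicle binding once r is low and similar in both constructs, ideally below one lipid per binding site. Include unstripped protein to learn whether the load changes apparent affinity.

Until you have chemical confirmation, describe any fusing, helix-dependent bulges as putative co-purified lipid clusters. If sensitive assays find nothing and the bulges keep a fixed volume that fits the helices, favor your original assignment.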